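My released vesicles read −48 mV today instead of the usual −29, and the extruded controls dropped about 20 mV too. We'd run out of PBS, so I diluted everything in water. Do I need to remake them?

No, they're very likely fine. Both samples shifted by about the same amount, which points to the water. With less salt to screen the surface charge, the same membrane gives a more negative zeta potential.

Dilute fresh aliquots of both stocks in PBS at your usual ratio and remeasure, expecting about −29 mV for the released vesicles. You can make it from 137 mM NaCl, 2.7 mM KCl, 10 mM disodium phosphate and 1.8 mM monopotassium phosphate at pH 7.4. If both still read too negative, check the cell with a zeta standard.

Avoid using the water-diluted portions for cargo experiments, since osmotic swelling may have made them leak. Remaking is only warranted if you diluted the entire stock and need its contents retained.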